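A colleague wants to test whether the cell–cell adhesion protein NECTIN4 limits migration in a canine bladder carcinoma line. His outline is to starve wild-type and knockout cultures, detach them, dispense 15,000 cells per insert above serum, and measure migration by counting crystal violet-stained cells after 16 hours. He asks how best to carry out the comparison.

Loading a fresh suspension over attractant is customary, but it starts the test just after the contacts of interest have been broken. In starved A375 human melanoma cells, immediate or sparse seeding hides the effect of losing NECTIN1. Whether that extends to NECTIN4 in dog cells needs a pilot.

I would plate both genotypes densely, trying 40,000 cells per 6.5 mm insert. Expose half to the gradient immediately. Give the others 12 hours on the membrane without serum, IGF1 or insulin first, and arrange equal total starvation for both halves. When the gradient starts, use extra inserts to assess viability, junctions and cells already underneath. Deduct those cells and compare absolute numbers.

If settling reduces wild-type migration and separates the genotypes, the original outline was masking an effect. An equal separation under both schedules makes the wait unnecessary. If neither separates them, he can accept a negative for those conditions, provided migration is measurable and the wild type has junctions. I recommend running this pilot and letting it set the main experiment's schedule.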